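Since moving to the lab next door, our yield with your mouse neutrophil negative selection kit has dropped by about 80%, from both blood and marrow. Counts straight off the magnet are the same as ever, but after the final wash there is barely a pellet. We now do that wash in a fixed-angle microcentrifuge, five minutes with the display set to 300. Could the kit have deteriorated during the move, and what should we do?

Your microcentrifuge is probably set to 300 rpm instead of 300 × g. That gives less than 10 × g in a typical rotor, so most cells would stay suspended and leave with the supernatant. Normal counts off the magnet mean the kit is working.

1. Switch the display to rcf or × g and spin at 300 to 400 × g for five minutes. That is roughly 2,000 rpm in most microcentrifuges, depending on rotor radius.
2. Keep the supernatant and count it alongside the resuspended pellet. If you still have one from today, respin it at the correct speed, which should both confirm the cause and rescue the cells.
3. If the setting was already in × g, suspect the fixed-angle rotor, which can leave a thin smear up the wall that is easily aspirated. Point the hinge outwards, pipette from the opposite side, leave about 50 µL behind, and rinse the outer wall when resuspending.
4. If cells are missing from both pellet and supernatant, they are probably stuck to the plastic. Use low-binding polypropylene tubes and calcium- and magnesium-free buffer containing 0.5% BSA or 2% serum.

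Should recovery stay low, split one prep between this machine and a swinging-bucket centrifuge at 300 × g for ten minutes. Compare by counting, since even a good neutrophil pellet from mouse blood can be nearly invisible.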